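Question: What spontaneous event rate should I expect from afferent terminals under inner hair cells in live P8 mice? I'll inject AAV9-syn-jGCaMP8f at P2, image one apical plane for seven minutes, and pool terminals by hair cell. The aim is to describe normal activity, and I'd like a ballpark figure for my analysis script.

Best answer: Your number will depend on how much light a very small compartment gives off after a few days of expression. However responsive a sensor is, too little of it leaves modest signals buried in noise. Your script would then pass over real transients, and you would describe a busy cochlea as nearly idle.

Transgenic GCaMP6 gives around one or two transients per minute per hair cell. With your protocol, expect about a tenth of that, with perhaps half the hair cells showing no active terminal. The evidence is limited, but sparse indicator protein is probably why.

Since you want normal activity, choose well-expressed GCaMP6 over the newer sensor. Use Snap25-GCaMP6s, or NeuroD1-Cre with Cre-dependent GCaMP6f, and skip the injection. Seven minutes per field is fine. Save the virus for large contrasts between identically injected groups, and call those rates lower bounds.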